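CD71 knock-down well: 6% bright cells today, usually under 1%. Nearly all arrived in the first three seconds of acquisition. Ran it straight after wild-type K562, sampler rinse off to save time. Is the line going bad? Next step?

The line is almost certainly fine. This looks like carryover of wild-type K562, which are very bright for CD71. With the rinse off, cells left in the probe and tubing arrive at the start of the next well. Cells that had lost the knock-down would be spread throughout the acquisition.

Plot CD71 against time in the file you already have, and gate out the first five seconds or so. If the remainder is back under 1%, you have your answer. To confirm, turn the rinse on, run a buffer well, then rerun the leftover sample or a freshly stained aliquot before any wild-type cells. Use that value if the number matters. Otherwise the time-gated result is reasonable, provided you record the exclusion and apply the same gate across the plate. Check today's other wells too, since any that followed a brighter sample could be affected.

For future runs, leave the rinse on, or save time by running knock-down wells first and putting a buffer well after each wild-type sample. Only if bright cells persist throughout a clean rerun would I check the selection and thaw an earlier vial. Otherwise, carry on using the culture as usual.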